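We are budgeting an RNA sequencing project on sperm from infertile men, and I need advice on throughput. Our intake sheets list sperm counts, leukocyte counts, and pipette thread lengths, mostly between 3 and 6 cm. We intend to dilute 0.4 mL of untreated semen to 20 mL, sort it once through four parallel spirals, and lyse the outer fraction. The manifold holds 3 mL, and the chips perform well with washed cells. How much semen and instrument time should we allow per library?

Budget for four passes per specimen, which your present volumes cannot support.

Threads of 2-4 cm indicate intermediate viscosity and longer ones high viscosity. In either group, leukocyte-sized particles can move to the sperm outlet even after 50-fold dilution. For the thickest specimens, expect most to remain after one pass, with sperm yield looking entirely normal. Leukocytes contain far more RNA than sperm, so they could dominate your libraries.

The opening one or two passes mainly prepare the fluid, apparently by disrupting or removing gel-like material. Useful purification comes afterward.

1. Continue grading every liquefied specimen. Those with threads up to 2 cm should separate immediately.
2. Dilute 1.5 mL to 75 mL. Halving four times leaves about 4.7 mL, above your 3 mL dead volume, whereas 20 mL would leave only 1.25 mL. For scarce specimens, use fewer chips to reduce dead volume.
3. In pilot aliquots, include fluorescent beads of 10 µm for leukocytes and 6 µm for sperm.
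4. Hold the flow at its washed-cell optimum. After each pass, throw away the inner collection and rerun the outer.
5. Take bead and sperm counts at every round, and verify under the microscope that the larger beads move back inward. Multiply the individual retained fractions, c1 × c2 × … × cn, to get total carryover. Do not reuse the first value for later rounds.
6. Lyse only once your purity target is met. Specimens that never refocus need more dilution or a prewash.

For scheduling, four passes pump about 75 + 37.5 + 19 + 9, or 140 mL. Divide that by your total flow rate, then add counting and cleaning time.

Support for this approach comes from few donors and surrogate beads, so stain for residual leukocytes before committing to sequencing. Your libraries will also include dead and immotile sperm.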